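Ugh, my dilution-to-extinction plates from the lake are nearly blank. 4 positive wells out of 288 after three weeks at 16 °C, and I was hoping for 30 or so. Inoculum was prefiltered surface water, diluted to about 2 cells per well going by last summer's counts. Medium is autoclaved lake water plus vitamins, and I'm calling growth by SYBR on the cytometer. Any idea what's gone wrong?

My best bet is that you added far fewer cells than you think. Last summer's count may not apply now, and prefiltering can remove a large share. Four positives implies about 0.7% culturability at two cells per well, while 30 needs about 5.5%, so you're looking for an eightfold gap, possibly from several causes.

1. The inoculum was too thin. Count the actual filtrate by SYBR on the day and dilute from that. If you used a 0.2 or 0.45 µm prefilter, move to 0.8 to 1.2 µm with gentle pressure, and inoculate within hours. Choose a track-etched membrane, since fibrous filters can trap cells far smaller than their rating.
2. It's too early to score. Oligotrophs often need six to eight weeks at 16 °C. From one cell in 1 ml, doubling every two days gives only about 1,500 cells per ml at three weeks, which is easily lost in background. Keep the plates sealed and reread at six and nine weeks against uninoculated wells.
3. Autoclaving has harmed the medium. It drives off CO2, raises pH and can precipitate nutrients. Compare its pH with the lake's, and try fresh water filtered at 0.1 µm, adding vitamins after sterilisation.
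4. The cells lack something or are stressed by peroxide. Try about 50 µM pyruvate, a few micromolar each of amino acids including methionine, ammonium and phosphate, and around 10 U/ml catalase, which helps acI Actinobacteria in particular.

The quickest check is to count fresh lake water before and after your prefilter, which takes an afternoon. Run a dilution series of it too, to find your detection limit.

For the next round, set up autoclaved and filtered media, each with and without supplements, at 2, 10 and 50 freshly counted cells per well. Growth in only some media points to the medium, while good recovery everywhere points to the original dilution. If recovery stays low, use whichever dose gives 10 to 20% positive wells, since most will still be clonal. Subculture and freeze your four positives now.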